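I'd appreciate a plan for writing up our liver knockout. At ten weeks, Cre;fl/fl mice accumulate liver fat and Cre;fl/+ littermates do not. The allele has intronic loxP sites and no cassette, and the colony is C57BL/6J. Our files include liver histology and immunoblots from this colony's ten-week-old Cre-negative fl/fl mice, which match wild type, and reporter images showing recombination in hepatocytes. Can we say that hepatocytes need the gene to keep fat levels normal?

Yes, go ahead with Cre;fl/fl against Cre;fl/+. That comparison misleads when the unrecombined allele already impairs the gene throughout the body. Your Cre-negative homozygotes have normal protein and histology in the same tissue, at the same age and on the same background, so that explanation does not apply.

Quantify fat blind to genotype, treat each mouse as one replicate, and report the difference with its confidence interval. Include the existing blots, histology and reporter images, and state that the results support a requirement in the hepatocyte lineage.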